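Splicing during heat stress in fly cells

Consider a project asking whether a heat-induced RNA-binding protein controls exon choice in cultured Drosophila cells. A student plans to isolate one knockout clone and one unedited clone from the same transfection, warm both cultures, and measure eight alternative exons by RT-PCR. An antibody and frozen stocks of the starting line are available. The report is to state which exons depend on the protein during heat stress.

Most people would first confirm a band in the unedited clone, confirm its absence in the knockout, and compare their splicing. This finds real effects, but it is a weak basis for declaring an exon unaffected, because a visible band can represent a small share of the normal amount. In human BCBL-1 cells, Cas9-only clones induce much less viral ORF57 than the parental line while still supporting lytic replication. Such a control conceivably exposes only the most sensitive targets. In fly cells, a shortfall is something to look for.

The essential step is to thaw the starting line and heat it together with both clones. Load its lysate undiluted and at, for example, one half, one quarter and one eighth, beside undiluted clone lysates. Probe for the protein and a heat-shock marker, and find which dilution the unedited clone resembles.

Next, measure splicing in all three cultures, including several established targets where available. Calculate percent spliced-in as 100 × inclusion/(inclusion + exclusion), since either product alone also varies with transcript abundance.

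For an important exon on which the clones agree, let the pattern choose the next experiment. If the control is low and only the starting line differs from the knockout, take dosage as the working explanation. Try restoring the protein in the knockout at several levels, up to that of the starting line. Splicing that stays flat across this range would overturn the explanation. If it follows dose, use a control with near-normal expression, or the starting line itself.

If the control has normal expression, or all three splice alike, consider compensation by other factors, which this blot cannot reveal. Try acute depletion in the starting line, leaving little time for adaptation. Unchanged splicing after effective depletion would be reason to set that idea aside.

Report little influence under this heat treatment only for unchanged exons backed by a normally expressing control, responsive known targets and a concordant depletion.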